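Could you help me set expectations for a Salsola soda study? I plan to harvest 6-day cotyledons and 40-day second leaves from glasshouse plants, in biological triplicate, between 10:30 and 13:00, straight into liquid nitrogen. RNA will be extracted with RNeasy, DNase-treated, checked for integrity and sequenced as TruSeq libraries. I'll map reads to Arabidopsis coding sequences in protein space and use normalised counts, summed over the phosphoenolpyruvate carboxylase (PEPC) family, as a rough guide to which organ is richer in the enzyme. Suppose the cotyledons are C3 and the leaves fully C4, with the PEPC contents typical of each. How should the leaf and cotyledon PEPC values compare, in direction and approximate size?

The leaves should give a much higher PEPC value than the cotyledons, by roughly an order of magnitude. Anything from several-fold to a few tens of times higher would be reasonable.

In a C4 leaf, PEPC performs the initial fixation of nearly all photosynthetic carbon, making it one of the most abundant soluble proteins. In C3 tissue it mainly replenishes organic acids, and its activity is typically around a tenth to a fiftieth as high. That difference comes largely from strong expression of a C4 isoform, so it should show clearly in the RNA. Summing the family includes the housekeeping isoforms, which gives the cotyledons a real baseline and makes the ratio smaller than it would be for the C4 gene alone.

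Transcript counts do not translate exactly into enzyme content, since PEPC messenger RNA varies over the day and the protein persists longer. To change the ranking, though, such effects would have to cancel a roughly tenfold gap. Both organs are photosynthetic and will be sampled in the same midday window, so that is very unlikely. PEPC is also conserved well enough for reads from both C3 and C4 isoforms to match Arabidopsis in protein space, and the family sum makes it unimportant which paralogue receives each read.

Three biological replicates should comfortably resolve a difference this large and correctly identify the leaves as the organ richer in PEPC.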